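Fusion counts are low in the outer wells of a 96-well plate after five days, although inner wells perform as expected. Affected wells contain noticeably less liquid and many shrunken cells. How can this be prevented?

This is almost certainly evaporation, which concentrates the medium and stresses cells in the outer wells.

1. Use only the inner 60 wells, and fill the perimeter with 200 to 300 µL of sterile PBS or water. If you need all 96, buy plates with a fillable moat.
2. Culture in 200 µL per well, replacing half the medium every two days if your assay allows.
3. Keep the incubator water pan full, and place plates away from the door and fan.
4. If losses persist, use a loosely covered humidified box.

Check the fix by comparing edge and center volumes on day five, aiming for a difference below about 5%. Exclude the affected wells from this run, and randomize treatment positions next time.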